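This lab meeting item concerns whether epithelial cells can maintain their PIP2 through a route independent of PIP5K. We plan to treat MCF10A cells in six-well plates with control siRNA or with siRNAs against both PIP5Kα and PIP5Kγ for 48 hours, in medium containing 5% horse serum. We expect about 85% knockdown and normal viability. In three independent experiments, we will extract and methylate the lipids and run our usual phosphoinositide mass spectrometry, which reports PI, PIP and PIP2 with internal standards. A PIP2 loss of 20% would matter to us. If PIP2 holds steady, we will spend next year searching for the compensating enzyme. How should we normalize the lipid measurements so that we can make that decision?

My first instinct is to correct each lipid to its internal standard and divide PIP2 by PI, which cancels differences in the amount of material harvested. But that works only if PI stays constant. If both fell by 20%, I would get 0.8/0.8 = 1 and miss the loss. PI is a much larger pool, so I doubt that it will move much, but it belongs to the pathway being perturbed, and 48 hours allows adaptation. Internal standards cannot reveal that problem by themselves, and values per well won't do, because normal viability doesn't guarantee equal growth. I want a denominator outside the pathway.

Could the assay hide a loss? It doesn't separate PIP2 isomers, but PI(4,5)P2 normally dominates so heavily that replacement by another isomer is unlikely. Serum lipids should largely leave with ordinary rinsing. Precision worries me more: if the paired differences have a standard deviation of 10%, three experiments give a 95% interval of about ±4.3 × 10%/√3 = ±25%. A nonsignificant change could then include the loss that matters.

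Suppose PIP2 really is steady. Would I need another enzyme to explain it? About 15% of the targeted kinases remains, and PIP5Kβ is untargeted. Residual activity could suffice, particularly if PI4P accumulates or PIP2 consumption slows. A rise in PIP would fit that explanation, which also makes PIP a poor denominator. No normalization can distinguish residual PIP5K activity from an independent route.

I would therefore correct PI, PIP and PIP2 to their internal standards and report each per total phospholipid phosphate, measured in an aliquot of the same extract before methylation. I would compare knockdown with control within each experiment, keep PIP2/PI as a secondary readout, and call PIP2 maintained only if the lower confidence limit of the knockdown-to-control ratio exceeds 0.80.

I expect, with moderate confidence, that PIP2 will fall far less than the kinases do, even without a bypass. My one precaution is to commit the year only if PIP2 also persists after verified, near-complete removal of all three PIP5K isoforms.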